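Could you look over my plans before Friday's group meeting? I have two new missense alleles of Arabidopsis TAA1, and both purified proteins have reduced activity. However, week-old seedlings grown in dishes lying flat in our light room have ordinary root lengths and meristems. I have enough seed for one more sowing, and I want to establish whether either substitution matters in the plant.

Repeating the experiment with more seedlings seems sensible, but those conditions conceal even the wei8 defect. Use upright plates instead, with three days of darkness and then four of uninterrupted light.

Try wild type and wei8 alone first, since the supporting evidence is narrow and your seed is scarce. Expect wei8 to lose its downward direction and meristem organization. Once it does, sow your alleles beside both controls. Score vertical distance over root length, count degenerated tips, and confirm any defect by rescue. Normal roots would still leave other tissues untested.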